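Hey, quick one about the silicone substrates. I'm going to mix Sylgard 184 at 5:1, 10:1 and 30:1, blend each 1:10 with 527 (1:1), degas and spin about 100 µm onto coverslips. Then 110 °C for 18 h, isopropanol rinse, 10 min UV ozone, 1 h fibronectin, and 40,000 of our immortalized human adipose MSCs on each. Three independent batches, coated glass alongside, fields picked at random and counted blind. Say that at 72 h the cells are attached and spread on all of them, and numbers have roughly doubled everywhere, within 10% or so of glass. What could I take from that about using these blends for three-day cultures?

Let's start with what this coating routine was built for, which is ordinary 10:1 Sylgard 184. It relies on a well-cured network that releases little into the medium and a surface that holds fibronectin. Our blends are about 91% Sylgard 527, a soft gel with more mobile chains, so we should check both properties.

Could the altered ratios leave something toxic to leach out? The 184 is only a eleventh of each blend, so even at 5:1 its curing agent makes up about 1.5% of the total, against 0.8% at 10:1. Eighteen hours at 110 °C should take the cure essentially as far as it can go. Free siloxanes will remain, and a brief isopropanol rinse won't remove them all, but they are poorly soluble in water. To change our answer, they would have to kill cells or slow growth, and we would see that as a shortfall against glass. Doubling on every blend argues directly against it.

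Could those mobile chains cover the oxidized surface and spoil the coating? Hydrophobic recovery may well be faster than on pure 184, but fibronectin also adsorbs to hydrophobic silicone, and serum and cell-made matrix can contribute. Spread cells at 72 hours tell us that adhesion is adequate, whatever supplies it.

We might also wonder whether confluence has equalized the counts. On a coverslip of roughly 4 cm², we would finish near 20,000 cells per cm². That is fairly well covered, but with only one doubling there is little room for substantial early losses to be hidden by catching up.

So we can take it that all three blends, prepared this way, support attachment, spreading and net growth of these MSCs about as well as coated glass, and are suitable for three-day cultures. Their mechanics, and any effects on differentiation or longer cultures, would need separate measurements.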